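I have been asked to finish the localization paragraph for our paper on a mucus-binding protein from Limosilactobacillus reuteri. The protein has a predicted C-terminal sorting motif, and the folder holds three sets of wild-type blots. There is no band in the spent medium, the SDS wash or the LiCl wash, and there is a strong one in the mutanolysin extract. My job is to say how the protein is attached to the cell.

Blots like these arise whenever a protein withstands washing and comes free as the wall is digested. A trapped or tightly bound protein can do that even in cells with no sortase, so I cannot infer a covalent bond. I will repeat all four fractions beside a sorting-motif mutant, loading equal cell equivalents. Movement into the medium or washes would support motif-dependent anchoring. If nothing moves, I will need chemical evidence of the linkage. For now, I will write "tightly wall-associated" and state that strong non-covalent binding remains possible.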